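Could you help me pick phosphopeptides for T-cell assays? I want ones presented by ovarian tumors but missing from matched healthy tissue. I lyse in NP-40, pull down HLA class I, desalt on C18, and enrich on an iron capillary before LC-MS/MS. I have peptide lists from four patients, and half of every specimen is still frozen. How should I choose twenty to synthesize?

NP-40 followed by C18 stands out. C18 carries over ion-suppressing detergent and can lose hydrophilic peptides, so absence from healthy tissue may be artificial.

Before ranking, reprocess the frozen halves with Benzonase (100 U/mL) and 2 mM MgCl₂ to prevent DNA clogs. Bind the peptides to a hydrophilic interaction (HILIC) tip in 90% acetonitrile/20 mM ammonium formate, pH 3, and elute with 50% acetonitrile/0.2% acetic acid. Esterify twice, only 15 minutes each, then enrich. The benefit for phosphopeptides is unproven, so try both cleanups on one divided eluate first.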